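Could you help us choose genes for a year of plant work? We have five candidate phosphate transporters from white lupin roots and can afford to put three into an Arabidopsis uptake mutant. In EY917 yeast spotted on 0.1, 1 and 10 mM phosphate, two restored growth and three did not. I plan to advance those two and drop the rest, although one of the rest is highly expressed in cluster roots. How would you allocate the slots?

Advance the two that rescued, since they need no further plates, but hold the third slot. Your negatives may include a transporter too weak to supply all of the cell's phosphorus.

Retest those three on 0, 0.1, 1 and 10 mM phosphate, pouring each level with and without 1 mM glycerol-3-phosphate (G3P), added filter-sterilized after cooling. G3P covers basic needs, so a little uptake can produce a visible gain. Preculture with 1 mM G3P, wash, starve of phosphorus for four hours, and spot dilutions beside empty vector, a known transporter and wild type. At 28°C, read G3P plates near day three and the others through day six.

Shortlist any gene that outgrows the empty vector on the same plate in a phosphate-dependent way. Give it the slot if it also raises growth and phosphorus per dry mass in three biological replicates with 1 mM G3P plus 1 mM phosphate. That check matters because the supplement has a short track record.

Treat this third choice as your riskiest, because activity in yeast does not guarantee rescue in a plant.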